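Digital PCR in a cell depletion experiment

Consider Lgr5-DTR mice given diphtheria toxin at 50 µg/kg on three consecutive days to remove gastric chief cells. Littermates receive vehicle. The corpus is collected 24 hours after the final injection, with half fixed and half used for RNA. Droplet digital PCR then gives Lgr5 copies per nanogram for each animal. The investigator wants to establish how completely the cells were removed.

A tissue's transcript count is roughly the number of expressing cells multiplied by the copies in each. Here both terms change. As chief cells die, surviving gland and isthmus cells appear to raise Lgr5, a Wnt target, probably in response to stromal R-spondin 3. This can erase the entire drop. Expect roughly control values even with almost no chief cells left, however precise the instrument.

Measure removal in the fixed half instead. Stain for gastric intrinsic factor (GIF), with GSII lectin and Ki67, and count GIF+ cells in vertically cut glands from matched regions. Tally GIF+GSII+ cells separately. For each animal:

Depletion = 1 − (GIF+ cells per gland ÷ vehicle mean).

Success means nearly complete loss of basal GIF+ cells while controls retain theirs. No cutoff is validated, so begin with 80–90% and refine it in a pilot. Confirm that the cells are missing histologically and that their neighbors are proliferating.

Evidence for this compensation is limited, and laboratories differ. Follow Lgr5 alongside GIF counts over time to test it in your own system.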